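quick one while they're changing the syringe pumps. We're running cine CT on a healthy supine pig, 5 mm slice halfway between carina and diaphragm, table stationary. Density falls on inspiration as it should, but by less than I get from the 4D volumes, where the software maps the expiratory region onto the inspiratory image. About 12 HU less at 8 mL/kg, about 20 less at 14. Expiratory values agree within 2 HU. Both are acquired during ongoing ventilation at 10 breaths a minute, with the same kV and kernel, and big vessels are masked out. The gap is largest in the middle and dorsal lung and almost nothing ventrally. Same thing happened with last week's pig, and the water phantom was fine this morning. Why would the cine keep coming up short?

Most likely the lung is moving through your slice. On inspiration the tissue you started with slides caudally and is replaced by tissue from nearer the hilum, while the 4D registration follows the original piece. At this level in pigs the incoming lung tends to be denser, so the cine underestimates the fall. That fits the matching expiratory values, the larger gap at 14 mL/kg and the sparing of the ventral lung, which moves least.

You can check with the data you have. Take a fixed 5 mm slab at the cine position from both 4D phases, with registration off and the same masking. If it reproduces the smaller fall, motion is the explanation, and the displacement field will tell you how far the tissue travelled. The density gradient isn't present in every preparation, so measure yours across three adjacent inspiratory slices. The cranial rise in HU/mm times the mean caudal displacement in mm should roughly match your 12 and 20 HU gaps.

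If the slab still shows the larger fall, check whether the cine is missing or blurring peak inspiration. That is less likely with a six-second breath, but overlapping reconstructions or a brief inspiratory pause should fix it. If the gap persists, inspect the inspiratory masks and registration around the dorsal vessels.

While the pig is still on the table, grab a cine with the widest collimation available, extending caudally from your slice, plus short helical scans during inspiratory and expiratory holds. Take the gradient from the scans during ventilation, since holds can alter it. Use the tracked 4D values for regional density change and keep the single-slice cine for timing.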